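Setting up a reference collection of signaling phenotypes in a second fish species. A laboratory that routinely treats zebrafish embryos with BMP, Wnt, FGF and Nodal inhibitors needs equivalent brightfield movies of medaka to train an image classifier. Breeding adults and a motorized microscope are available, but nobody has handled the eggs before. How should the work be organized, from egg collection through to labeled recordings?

Start by getting untreated eggs to develop reliably on the microscope, then add one inhibitor at a time. Keep adults at 26 to 28 °C with 14 hours of light, and collect egg clusters from the females' bellies shortly after lights-on. Roll them gently on wet fine sandpaper to remove the filaments, keep fertilized eggs in embryo medium, and stage by Iwamatsu. Leave the chorions on.

For Nodal, start with 7.5 µM SB-505124 at blastula (stages 10 to 11, six to eight hours in), since medaka tend to disintegrate if dosed during cleavage as zebrafish are. Pilot the other drugs at roughly an eighth, a quarter, half, one and two times your zebrafish dose, with ten embryos per condition and matched DMSO controls. They may not share that timing restriction, so compare cleavage and blastula starts, scoring survival and phenotype separately. If nothing responds, suspect chorion penetration and try a higher dose or dechorionation with hatching enzyme.

Record one embryo per well in agarose pockets with about 200 µL of medium, including drug in both. Seal the plate, hold it at 28 °C, and image at 2x to 4x every five to ten minutes for 48 to 72 hours.

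Aim initially for 50 to 100 usable embryos per class across at least three days. Log clutch, dose and stage, and have two people label the visible phenotype and its onset blind, allowing normal, dead and unclear labels. Confirm each class with a second inhibitor or marker staining. Split training and test data by experiment, because neighboring frames inflate accuracy.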